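# Aqueous drug can drop sharply early in lipid digestion and recover before the endpoint

During in vitro lipolysis (simulated intestinal digestion) of a lipid-rich, medium-chain self-emulsifying formulation, some drug forms that disperse well leave the aqueous phase within minutes of adding enzyme. Tolfenamic acid, a lipophilic weak acid, and its decyl phenylalanine ester salt both do this, moving into a dense oil and some precipitate. With the salt, most of the drug is aqueous again after an hour. Any recovery of the free acid is smaller, and the evidence for it is mixed. This happens at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, digested with pancreatin in fasted medium at pH 6.5 and 37 °C.

The final sample is therefore not necessarily the worst case. If you measure only before digestion and at 60 minutes, both values can be high, and you would wrongly conclude that the drug stayed in the aqueous phase throughout.

One possible reason for the drop is that there is too little surfactant to keep the formulation and its digestion products solubilised. Alternatively, drug-rich droplets may simply become dense or coarse enough to sediment, so that the trough partly reflects the centrifugation method. Why the drug returns is unknown, although digestion of the salt's counterion may contribute.

To check your formulation, compare dilution-corrected aqueous concentrations just before adding enzyme and at 5, 15 and 60 minutes in replicate runs. Inhibit lipase immediately and spin all samples identically (9,800 g for 15 minutes at 37 °C works), keeping the oil just above the pellet out of the aqueous sample. A 5- or 15-minute value clearly below both ends means that endpoint sampling misses a trough.

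If you then need just one high and one low sample, first try just before enzyme and about 5 minutes afterwards, adjusting to your time course. This pair is not guaranteed to bracket the range. Two more lipid-soluble salts of the same drug, loaded more heavily in the same formulation, are mostly in dense oil before digestion starts. With one, aqueous drug later rises despite some precipitation; with the other, drug leaving the oil precipitates instead.

With 60% surfactant and 30% lipid at the same drug loadings, none of these forms gives a dense oil and digestion lowers aqueous drug only slightly, so an endpoint misses little. The trough and its timing aren't established for other drugs, enzyme levels, long-chain lipids, fed media or the living gut.

By default, keep an early digestion sample alongside the pre-enzyme and final ones, and do not assume that the endpoint is the minimum.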